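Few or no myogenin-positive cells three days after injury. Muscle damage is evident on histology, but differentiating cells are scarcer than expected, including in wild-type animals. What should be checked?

Check the staining first. Myogenin-positive nuclei should be plentiful three days after toxin or barium chloride injury, so their scarcity in wild types suggests a detection problem. The quickest test is to stain a known good regenerating section, neonatal muscle or C2C12 cells differentiated for two days alongside your samples, with a no-primary control.

If the positive control fails, try fresh antibody and revisit fixation. For frozen sections, I would use 4% PFA for 10 minutes, 0.3% Triton for 10 minutes, and primary overnight at 4°C. Paraffin or heavily fixed tissue needs retrieval, such as citrate at pH 6 and 95°C for 15 to 20 minutes, and this often helps frozen sections too. With the mouse clone F5D, use a mouse-on-mouse block and an IgG1-specific secondary, because necrotic fibers soak up endogenous IgG and can obscure nuclear signal. A validated rabbit antibody avoids that problem.

If the control works, consider whether you are looking in the wrong place or too early. After a severe injury, especially freezing or ischemia, the center can remain necrotic while regeneration begins at the edges. Section at several levels and stain neighboring sections for Pax7, MyoD and embryonic myosin. Abundant Pax7 or MyoD cells with little myogenin suggest that differentiation is late, whereas widespread embryonic myosin points back to staining, since cultured controls do not test your tissue processing.

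If myogenic cells are scarce altogether and necrotic fibers remain uncleared, regeneration is probably impaired. Check the dose and injected volume, the animals' age, and anything all groups received, such as anti-inflammatory analgesics, tamoxifen or irradiation. Reduce the injury if little viable muscle remains.

For the next run, collect wild types at days 3, 5 and 7, and save tissue for Myog qPCR against uninjured muscle. Strong induction without staining implicates detection, while a late rise tells you to move the time point. Hold off comparing genotypes until the wild types behave.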